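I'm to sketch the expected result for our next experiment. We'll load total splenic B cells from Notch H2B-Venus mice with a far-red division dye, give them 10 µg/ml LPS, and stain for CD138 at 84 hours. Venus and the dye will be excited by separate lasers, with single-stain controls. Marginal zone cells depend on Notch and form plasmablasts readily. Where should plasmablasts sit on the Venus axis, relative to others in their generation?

Spillover is what everyone will ask about, and the separate lasers and single stains take care of it.

My first sketch would put plasmablasts high: brighter parents, the same number of halvings, brighter offspring. But that carries a label through a major change of cell identity and assumes that only division touches it. A protein's lifetime depends on the cell around it, so what remains may say as much about the cell's present condition as about its ancestor's signals.

If Venus is scarcer in cells heading toward secretion, I'd understate their Notch history, and might decide that marginal zone cells hadn't responded.

Reasoning alone won't give me the direction, but for this line it's known. At equal division number, the Venus-low fraction climbs with CD138. Chromatin reorganisation or faster degradation might be responsible, though neither has been shown. Even my premise of bright parents is shaky, since about half of marginal zone cells start out dim, with high Hes1, and these look the more poised to differentiate.

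So I'll draw most cells fading with division, a small subset staying bright, and plasmablasts shifted toward the dim end of each generation. I won't put a size on the shift until we've measured it. For that, I'll take one division peak, bin it into CD138-negative, intermediate and high cells, and compare their Venus-low fractions. I'll also save a day-zero sample stained for CD21 and CD23, to record how many marginal zone founders were dim already.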